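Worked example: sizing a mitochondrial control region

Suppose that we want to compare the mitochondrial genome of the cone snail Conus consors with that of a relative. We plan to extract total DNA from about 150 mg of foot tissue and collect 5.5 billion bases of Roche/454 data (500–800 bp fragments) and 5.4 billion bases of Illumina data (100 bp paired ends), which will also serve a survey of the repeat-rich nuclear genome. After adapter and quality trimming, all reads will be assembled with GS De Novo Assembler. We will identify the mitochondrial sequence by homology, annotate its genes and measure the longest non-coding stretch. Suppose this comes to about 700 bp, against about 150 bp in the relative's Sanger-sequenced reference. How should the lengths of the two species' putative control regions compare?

Let's follow a mitochondrial DNA molecule out of the foot. It starts as a circle of roughly 16 kb, present in many copies per cell. During dissection and extraction it may be nicked or broken, and then we shear it deliberately, but none of this adds sequence to its control region. Its fragments do end up mixed with nuclear DNA, so we should ask whether the assembler could join them to a nuclear repeat.

To explain the difference, that mistake would have to insert about 550 bp with convincing overlaps at both ends. We have about 11 billion bases, and even if only 0.1% are mitochondrial, we get roughly 700-fold coverage. A nuclear genome of a few billion bases gets only a few-fold coverage per copy. Nuclear repeats can be deep too, but their junctions with mitochondrial sequence, including any in nuclear copies of mitochondrial DNA, would be rare beside the hundreds of reads supporting the true path. The 454 reads, several hundred bases long, also anchor much of the region directly to its flanking genes. A false insertion is therefore unlikely, and it would show up as broken read pairs or abrupt changes in depth.

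Our molecule may also carry its own repeats and homopolymers. Miscounted runs would shift the length by a few bases, and the Illumina reads help correct those. Collapsed tandem repeats would generally make the region look shorter, so neither plausibly creates the extra 550 bp.

We should take the comparison at face value: the putative control region of Conus consors is about 550 bp longer, or roughly 4.7 times the length of the relative's. Mapping reads back across both boundaries is a sufficient routine check, and we keep the word "putative" because being the longest non-coding stretch does not establish its function.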